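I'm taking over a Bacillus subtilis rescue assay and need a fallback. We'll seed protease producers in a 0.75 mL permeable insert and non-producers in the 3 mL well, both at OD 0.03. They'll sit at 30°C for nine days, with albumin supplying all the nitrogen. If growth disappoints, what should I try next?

Everything here eats from a pool that only a minority replenishes. Such populations can stall, probably because the contributors lose the food they need to expand. My volumes give 80% non-producers, which can stop measurable Bacillus growth in both compartments. Doubling both inocula would preserve that fraction, and I might end up discarding a good producer strain.

I'll first swap compartments, bringing non-producers down to 20%, where both should grow. Alongside, I'll put producers in an insert over cell-free medium. Better growth there would implicate their neighbours rather than dilution.

Reports from other labs conflict, and some species' mixtures recover or even outgrow pure producers, so I need to test this explanation. Holding one layout fixed, I'll cross three inoculum ratios with two albumin concentrations and follow each until its yield stops rising.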